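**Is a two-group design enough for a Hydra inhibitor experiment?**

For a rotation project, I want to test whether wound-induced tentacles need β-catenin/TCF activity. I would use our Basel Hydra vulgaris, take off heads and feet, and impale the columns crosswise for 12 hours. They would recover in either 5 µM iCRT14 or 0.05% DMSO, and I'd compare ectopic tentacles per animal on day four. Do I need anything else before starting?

That design will do the job. The way this sort of comparison can come up empty is by using animals that never make ectopic structures, leaving the drug nothing to reduce. That happens with AEP, even though impalement turns on its Wnt genes. You have Basel, which does make them once the head and foot are off, so there is no reason to order another strain or add a strain comparison.

Insert 0.3 mm fishing line through the middle of each column right after the amputations. When the 12 hours are up, set aside any animals that have healed around it and assign the others at random to drug or vehicle. Ask someone to code the dishes so that you score without knowing the treatment.

Expect fewer ectopic tentacles in iCRT14, since the Basel response relies at least in part on β-catenin/TCF activity. The counts need not reach zero to support that conclusion. Go ahead with your two groups and compare them on day four as planned.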